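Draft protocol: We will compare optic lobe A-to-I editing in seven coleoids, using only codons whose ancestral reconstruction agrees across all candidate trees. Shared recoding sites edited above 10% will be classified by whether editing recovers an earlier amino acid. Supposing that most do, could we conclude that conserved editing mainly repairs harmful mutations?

Comments: Tree uncertainty is covered by requiring agreement.

However, the inference treats a former state as the best state, when surviving in the past proves only adequacy. Useful switching between two amino acids also requires both to be adequate, so it too predicts abundant restoration. You could credit repair with sites maintained for their editability. Restoration establishes past tolerance of G; test compensation through the substitutions it requires.

1. Retain all sites, and infer ancestral editing without the descendant being tested.
2. Count recoding and synonymous sites above 10% editing (N, S) and below 5% (Nw, Sw).
3. Assuming weak sites prefer A and stronger unwanted editing is purged at least as well, cap those preferring A at NA = S × Nw/Sw.
4. Using background nonsynonymous and synonymous A-to-G rates, simulate the minimum expected replacements, NA × RN + (N − NA) × RS. Significantly fewer would support adaptation collectively.
5. Because labs obtain conflicting replacement rates, vary species sampling and the ancestral editing rule separately.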